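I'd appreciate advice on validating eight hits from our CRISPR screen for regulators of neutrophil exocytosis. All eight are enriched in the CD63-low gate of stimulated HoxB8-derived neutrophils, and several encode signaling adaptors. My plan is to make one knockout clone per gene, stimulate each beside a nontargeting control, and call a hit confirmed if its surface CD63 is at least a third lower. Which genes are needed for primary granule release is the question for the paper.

Repeating the screen's stain is the customary validation, but it will also confirm genes that merely lower resting CD63. Knockouts of SLP-76, SYK, BTK or PLCγ2 start low and finish low, yet their fold rise matches or exceeds the control's. Your gate could have collected similar hits.

Run every knockout unstimulated as well as stimulated. Report its own fold rise and absolute increase, because a preserved ratio can still mean a smaller response. If a baseline shifts, verify it in an independent knockout and stain permeabilized cells. Provided controls stain clearly above background, undiminished total CD63 excludes a lack of protein.

Then test secretion by measuring myeloperoxidase (MPO) in those same wells. Surface staining and cargo can part ways: *Yersinia* YopH blocks MPO release but leaves roughly half as many CD63-positive cells as uninhibited infection, with the reservation that the two assays are separate and differently dosed.

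Over three independent experiments, calculate 1 − (knockout increase ÷ control increase) for both readouts. Accept hits that inhibit both similarly. For disagreements larger than noise, add elastase and call the gene a release regulator only if the cargo supports it.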